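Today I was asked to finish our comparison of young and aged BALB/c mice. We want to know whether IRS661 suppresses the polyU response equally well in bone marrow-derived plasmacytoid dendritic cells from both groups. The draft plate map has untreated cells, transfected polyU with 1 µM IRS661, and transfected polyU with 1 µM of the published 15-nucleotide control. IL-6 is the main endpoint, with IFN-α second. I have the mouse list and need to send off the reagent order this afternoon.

The control is 15 bases long, whereas IRS661 has 20, so this is the conventional control and cannot be a true scramble. At our dose it can provoke IL-6 and IFN-α from these cells without agonist. It can also add to polyU-driven IL-6 while barely altering polyU-driven IFN-α. Our main endpoint could show exaggerated inhibition, and nothing on the draft map would tell me. The evidence is narrow, so I must check each age group directly.

First, I will change the order to two scrambles of IRS661. Both will be fully phosphorothioated 20-mers with its base composition, with the 5′ inhibitory motif broken up and no new CpGs or stretches of guanine. A purer batch of the 15-mer probably would not help.

Second, I will dose all oligos at 1 µM. Any increase will need fresh validation, because phosphorothioate oligos can become inhibitory at higher concentrations.

Third, I will redraw the map. Vehicle, each scramble and IRS661 all need wells with plain medium, transfection reagent only, and complexed polyU. I will assay both cytokines throughout. The wells without polyU are the essential addition, since they expose an oligo that stimulates by itself.

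Fourth, I will judge the scrambles across cultures from separate mice. A usable one leaves agonist-free wells at baseline and gives a stimulated ratio to vehicle close to one, with uncertainty well below the effect we care about. If it stimulates, I will discard it. If it inhibits, I will lower its dose and the antagonist's together.

Finally, for each mouse and cytokine, I will compute 1 − (A − B)/(V − B), where A is polyU with IRS661, V is polyU with vehicle, and B is unstimulated vehicle. I will then replace V with the stimulated scramble value. Those estimates must agree before I interpret any age difference.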